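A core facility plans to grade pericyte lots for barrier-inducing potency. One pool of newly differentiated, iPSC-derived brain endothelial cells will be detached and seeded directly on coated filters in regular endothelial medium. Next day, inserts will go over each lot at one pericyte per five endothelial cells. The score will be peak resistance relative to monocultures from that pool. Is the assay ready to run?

Most people would worry about variation between endothelial batches, but a single pool supplies every comparison here.

The greater concern is that the cells serving as the detector are uprooted just before use. Living material reacts to being manipulated, and an assay can end up measuring that reaction. When bacteria carry reporter genes into cotton seedlings, for example, they also arouse wound genes, whose activity can be confused with normal regulation.

In this assay, replating is the provocation, and its effect is a poorer seal. The monocultures can fall to about half the resistance they could achieve, while pericytes return it to the full value. Scores would be inflated, and a lot could be certified as inducing a barrier when it only relieves plating stress. Neither confluence nor junction staining would expose the error.

The assay is therefore not ready. The facility should resuspend the pool with 10 µM Y-27632, a ROCK inhibitor that is often reserved for thawing but also helps fresh cells attach and spread. After 24 hours, both compartments should receive inhibitor-free medium, and only then should inserts meet pericytes. Before grading, it should run one lot against endothelium plated with and without inhibitor. If the benefit disappears with the protected cells, the original score measures rescue and should not be labelled induction.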